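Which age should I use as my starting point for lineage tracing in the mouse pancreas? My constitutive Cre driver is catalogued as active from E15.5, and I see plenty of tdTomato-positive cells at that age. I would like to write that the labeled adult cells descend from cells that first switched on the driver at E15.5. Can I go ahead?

Best answer: Not yet. Your images and the catalog establish recombination by E15.5, but earlier progenitors may have passed the label down. In the testis, AMH-Cre can finish labeling Sertoli cells by E12.5 despite its usual E14–15 citation.

Stain successively younger pancreases, calculating the labeled fraction of your cell population in each embryo, until you find a negative stage. Place labeling onset between that stage and the first positive one, allowing for reporter delay. Labs get mixed results on such timing, and your driver may behave differently, so test it in your colony.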